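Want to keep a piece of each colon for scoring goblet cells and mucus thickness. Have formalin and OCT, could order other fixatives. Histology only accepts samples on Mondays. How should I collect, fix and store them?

I'd fix in methacarn (methanol Carnoy's) and embed in paraffin. Formalin is fine for counting goblet cells, but aqueous fixatives wash away or collapse the mucus layer. Make it fresh from 60% dry methanol, 30% chloroform and 10% glacial acetic acid, in a fume hood, and use glass or polypropylene containers.

Before flushing or opening the colon, cut out 5 to 10 mm containing a faecal pellet, since the pellet holds the mucus in place. Take the same region from every mouse, ideally distal, where the inner layer is best defined. Handle it by the ends and put it straight into about 20 volumes of fixative, without a PBS rinse.

Fix at room temperature for about 24 hours, wash twice for 30 minutes in dry methanol, then store tightly capped in absolute ethanol at 4°C until Monday. A few days is fine, but long storage makes tissue brittle, so keep the wait similar across groups. Ask histology to start processing at 100% ethanol, because their routine formalin and 70% ethanol steps can damage the mucus. Send a spare colon through first to check this works.

Request 5 µm cross sections through the pellet, stained with Alcian blue and PAS. Working blind, count goblet cells in 10 to 20 full-length crypts per mouse, and record crypt length too. Measure the inner mucus layer at 20 or more evenly spaced points over two or three sections, then average per mouse. Processing shrinks mucus, so treat the thickness as relative.

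If you have to collect before the chemicals arrive, freeze an unflushed piece with its pellet in OCT, store it at −80°C and fix the cryosections in methacarn later, though morphology will be poorer. If a mouse has no distal pellet, score only its goblet cells, as mucus measurements from empty segments aren't comparable.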